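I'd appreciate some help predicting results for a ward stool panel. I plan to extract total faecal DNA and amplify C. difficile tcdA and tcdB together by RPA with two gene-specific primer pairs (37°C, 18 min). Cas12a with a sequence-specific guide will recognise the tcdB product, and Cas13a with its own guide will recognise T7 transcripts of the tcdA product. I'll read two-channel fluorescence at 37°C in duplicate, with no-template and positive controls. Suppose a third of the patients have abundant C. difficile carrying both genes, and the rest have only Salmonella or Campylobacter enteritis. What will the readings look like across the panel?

The main thing to weigh is whether DNA from the other gut bacteria could produce a signal. RPA at 37°C tolerates mismatches and often makes stray products in a background as complex as stool. To be read as positive, though, such a product must also contain a close match to the guide, with a suitable adjacent PAM for Cas12a or a promoter driving its transcription for Cas13a. Salmonella and Campylobacter do not carry tcdA or tcdB, so both primer binding and guide recognition would have to occur by chance at the same locus. That is very unlikely, provided your guides lie between the primers. The two toxin genes are related, but sequence-specific guides should distinguish them, and your positive patients have both anyway.

Signal could also be lost through faecal inhibitors or competition between the two primer pairs. This matters near the detection limit, but with extracted DNA and abundant C. difficile, amplification would have to fail badly to erase a positive. Unequal signal strengths are much more likely than a missing channel. Your positive control will not reveal inhibition in an individual extract, so dilute or spike any that behaves unexpectedly.

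I expect a clear split across the panel. About a third of the samples should rise strongly in both the Cas12a/tcdB and Cas13a/tcdA channels, like the positive control, assuming a tcdA primer carries the T7 promoter. The Cas13a signal may lag because transcription comes first, and plateau heights will not measure bacterial load reliably. The Salmonella and Campylobacter samples, the other two thirds, should stay near the no-template baseline in both channels, with duplicates agreeing.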